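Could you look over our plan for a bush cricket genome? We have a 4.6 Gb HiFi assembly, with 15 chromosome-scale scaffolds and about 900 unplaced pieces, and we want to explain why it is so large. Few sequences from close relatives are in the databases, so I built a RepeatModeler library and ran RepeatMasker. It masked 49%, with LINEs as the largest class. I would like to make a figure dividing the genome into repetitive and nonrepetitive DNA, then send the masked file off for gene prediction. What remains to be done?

Run a separate tandem repeat search before calling the other 51% nonrepetitive. RepeatModeler targets interspersed elements, and RepeatMasker's built-in tandem search targets short units. Long satellite arrays can escape both while the total still looks reasonable. The omission can reach tens of percent of an assembly, but evidence on its size is thin, and your cricket may gain little.

1. Make sure your library was built with LTR discovery enabled and includes curated Dfam families for your clade. If not, rebuild it and rerun RepeatMasker.

2. Replace the interspersed repeats with Ns in a working copy, so they are not counted again.

3. Run standalone Tandem Repeats Finder on that copy, in parallel by scaffold: `trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`. On one chromosome, raise the maximum period from 500 to 2000. Adopt that setting if coverage grows appreciably.

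4. Convert the hits to BED by subtracting one from each start, and merge them, since an array is often reported at several periods. Your total is the length of the union of tandem and RepeatMasker intervals divided by assembly length. Give the added tandem bases their own category in the figure.

5. Apply that union to the original assembly with `bedtools maskfasta -soft`, and send this file for gene prediction. Confirm that the added mask largely spares transcript-supported coding exons, as a gain in prediction accuracy has not been established.

6. Check your LINE share with an independent pipeline such as HiTE, and report class ranges. Pipelines can agree on the interspersed total yet divide it very differently. Mark any TEclass labels on unknown families as provisional.

7. Look for leftover periodicity in self dot plots of unmasked sequence. Plot tandem and interspersed density separately, watching the chromosome ends.

8. Summarize the unplaced pieces separately, since they may be mostly repeats. Long ones with almost none may be bacterial, so check their taxonomy before counting them in the denominator.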